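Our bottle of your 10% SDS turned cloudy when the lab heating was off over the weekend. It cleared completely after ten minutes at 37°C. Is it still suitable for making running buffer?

Yes, it's fine to use. SDS comes out of a 10% solution below roughly 15°C, and neither that nor warming to 37°C harms it.

Invert the bottle gently to mix it and check that no crystals remain at the bottom, then use 10 ml per litre of 1x running buffer for the usual 0.1%. Store it at room temperature. If it clouds again, redissolve it fully before measuring any out so the concentration is right.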